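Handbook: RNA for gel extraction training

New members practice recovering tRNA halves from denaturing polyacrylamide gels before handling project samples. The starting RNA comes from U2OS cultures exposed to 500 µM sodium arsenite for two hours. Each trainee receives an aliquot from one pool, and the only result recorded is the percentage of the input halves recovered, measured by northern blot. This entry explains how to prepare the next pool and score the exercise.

Use arsenite as usual. The choice of stressor becomes a problem when an experiment asks whether oxidation produced the halves, because arsenite-induced cleavage survives the antioxidant N-acetylcysteine. Such work needs 100 µM menadione for 2 hours, which releases RNases from RNH1, inhibits the RTCB ligase and responds to that antioxidant. Here we record only recovery from a gel, which does not depend on why the tRNA was cut.

1. Grow enough dishes for the whole training group, plus one to leave untreated. A single preparation keeps everyone's scores comparable.
2. Add sodium arsenite to 500 µM and incubate for 2 hours. This gives a modest but usable supply of halves. Collect the spent medium as hazardous waste, because it contains arsenic.
3. Extract total RNA by a method that retains small species, since some columns discard them. Pool the treated samples.
4. Blot a little of the pool beside the untreated RNA, probing for the 5′ half of tRNA-Gly-GCC. Experience with these treatments is mixed across labs, so confirm that the band is present before scheduling anyone.
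5. Make generous aliquots and store them at −80 °C. Expect only one or two tRNAs in a hundred to be cleaved, which makes small inputs hard to measure.
6. Have each trainee split an aliquot equally, reserving one portion and running the other beside size markers. They should excise the region of roughly 30 to 40 nucleotides, then elute and precipitate the RNA. The reserved portion defines the input.
7. Blot all of both portions on one membrane, avoiding saturated exposures so that the signals can be compared. Calculate percentage recovery as 100 times the recovered half signal divided by the input half signal, after subtracting background.

Antioxidant controls and ligase readouts can be omitted, as neither would change the score.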